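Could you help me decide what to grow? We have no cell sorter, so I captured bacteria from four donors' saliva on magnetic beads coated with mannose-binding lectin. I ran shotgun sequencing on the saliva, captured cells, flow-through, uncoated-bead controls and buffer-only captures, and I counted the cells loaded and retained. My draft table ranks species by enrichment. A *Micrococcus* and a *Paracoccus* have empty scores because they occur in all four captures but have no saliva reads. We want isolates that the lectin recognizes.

Leave those two scores empty, and put both organisms on a separate candidate list. Beads can concentrate rare cells past the detection limit, and they can capture an intact contaminant through real sugar recognition. A reputation as a skin or soil organism therefore cannot settle binding.

First inspect your controls. Demote either organism if it reaches similar levels in buffer-only captures, on uncoated beads, or in flow-through matched for cell number. DNA from the bead or lectin stock would also appear with every donor.

For species well measured in saliva, multiply the proportion of cells retained by the ratio of captured to starting relative abundance, then average over donors. Avoid adding pseudocounts for the other two, as your chosen constant would set their positions.

Grow the leading scored species together with whichever unscored ones survive the controls. Titrate labelled lectin on each pure culture, including unstained and detection-only samples, and require inhibition by mannan and by 10 mM EGTA. If either unscored organism passes, describe it as a binder detected only after capture. Oral residence needs independent evidence, such as targeted qPCR on untouched saliva.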